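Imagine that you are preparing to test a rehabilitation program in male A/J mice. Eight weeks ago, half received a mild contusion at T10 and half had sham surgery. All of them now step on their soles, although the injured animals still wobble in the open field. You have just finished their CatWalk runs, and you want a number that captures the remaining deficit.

You will probably reach for regularity index. But healthy A/J mice manage only about half the maximum score, and their paw placement is odd too, so injury may barely change either. Ask instead which paws hold the animal up. Make girdle support your primary outcome: 100 times the time on only both forepaws or only both hindpaws, divided by total time analyzed. Put four-paw support second. Compare with your A/J shams using two-sided tests, and adjust for speed. The evidence for this ranking is limited, so confirm it in this batch before testing rehabilitation.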